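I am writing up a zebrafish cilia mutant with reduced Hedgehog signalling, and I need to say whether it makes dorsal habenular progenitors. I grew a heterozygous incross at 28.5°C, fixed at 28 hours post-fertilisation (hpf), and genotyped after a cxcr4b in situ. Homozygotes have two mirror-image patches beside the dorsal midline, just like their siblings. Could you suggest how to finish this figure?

The symmetry at 28 hpf is what catches my eye. Habenular cxcr4b begins in a handful of cells on the left, and many normal embryos have none yet. Matching patches are probably pineal projection neurons, which Hedgehog pathway mutants can retain despite losing habenular expression.

Build the figure around a new clutch, fixed half at about 36 hpf and half at 48 hpf. These ages are approximate, so allow for any mutant delay and make sure that virtually every stage-matched sibling has habenular signal.

For the younger half, combine fluorescent cxcr4b detection with HuC/D and DAPI. Collect dorsal confocal stacks, draw the pineal boundary from its anatomy, and judge the left and right habenulae individually. For the older half, examine habenular brn3a, taking care to omit the adjacent tectum.

Show retinal cxcr4b and tectal brn3a as evidence that the staining worked. If both habenular signals are gone, you have support for an early progenitor defect. Until then, write: "Epithalamic expression, probably pineal, is preserved, and habenular progenitor formation is undetermined."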